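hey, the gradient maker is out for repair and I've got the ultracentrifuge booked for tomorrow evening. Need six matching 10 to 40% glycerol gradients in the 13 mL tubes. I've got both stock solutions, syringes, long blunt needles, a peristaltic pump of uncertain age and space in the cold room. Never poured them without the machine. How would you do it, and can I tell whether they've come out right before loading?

I'd layer five steps by hand today and let them diffuse overnight in the cold room. That gives well-matched gradients without relying on the pump.

Assuming your stocks are 10% and 40% in the same buffer, mix them 3:1, 1:1 and 1:3 to get 17.5%, 25% and 32.5%. Prepare 20 mL of each of the five concentrations, enough for six tubes and a test gradient. Include any ATP or DTT your sample needs, and mix thoroughly.

Use about 2.3 mL per step, checking with water first that 11.5 mL plus sample brings your tube to within 2 to 3 mm of the rim, as thin-walled tubes can collapse if underfilled. Put the 10% in first, then slowly underlay each heavier solution with the needle at the bottom. Expel air beforehand, because bubbles stir the layers, and withdraw gently along the wall. Do each step across all seven tubes, then cover and leave them upright for 16 to 24 hours, away from vibration.

If you can't pour until tomorrow, underlay half a tube of 10% with an equal volume of 40%, stopper tightly and slowly lay it on its side for about three hours at room temperature. Raise it gently and chill for an hour. This is quicker, but more sensitive to handling.

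You can check them before loading. Just after pouring, the interfaces should be sharp and at matching heights against a light, and by tomorrow they should have faded. Take 1 mL fractions from the top of the spare and read them on a refractometer. Expect a steady rise from roughly 1.345 to 1.385, depending on buffer and whether your percentages are by weight or volume, with some flattening at the ends. Without a refractometer, add bromophenol blue to the spare's steps in proportion to their glycerol and read the fractions at 590 nm.

Load 200 to 400 µL of sample containing well under 10% glycerol so it floats, balance opposing buckets by weight, and use slow acceleration and braking.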